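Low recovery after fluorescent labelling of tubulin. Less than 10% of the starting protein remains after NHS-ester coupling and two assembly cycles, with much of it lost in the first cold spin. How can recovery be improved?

Loss in the first cold spin most likely means that the tubulin was damaged during coupling, by too much dye or solvent. The next possibility is that healthy microtubules haven't fully depolymerized. To distinguish them, resuspend that pellet in fresh ice-cold buffer, homogenize gently for 30 minutes on ice and spin again. Protein that dissolves points to incomplete disassembly, while a stubborn coloured pellet is aggregate.

For aggregation, halve the dye or compare twofold, fivefold and tenfold molar excesses on a small scale. Always label polymerized tubulin, which protects the assembly contacts. Use 0.1 M HEPES at pH 8.6 with 1 mM MgCl2, 1 mM EGTA and 40% glycerol, for 10 to 30 minutes at 37 °C. Add dye from anhydrous DMSO in two portions with immediate mixing, keeping solvent at about 5% or less. Then pellet promptly through warm 60% glycerol in BRB80 to remove free dye and restore the pH. Sulfonated dyes usually cause less aggregation than hydrophobic ones.

For incomplete disassembly, rinse the cushion off the pellet with warm buffer, since residual glycerol stabilizes microtubules. Resuspend in ice-cold 50 mM potassium glutamate with 0.5 mM MgCl2 at pH 7.0, and use a small chilled Dounce intermittently for 30 minutes before spinning at 2 to 4 °C.

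If you also lose protein in the warm supernatants, it is probably too dilute. Size the resuspension volume for what actually remains, aiming for at least 5 mg/mL, and assemble in BRB80 with 1 mM GTP, 4 mM MgCl2 and 33% glycerol for 30 minutes at 37 °C. Prewarm the rotor, tubes and cushions.

Run a dye-free control with the same DMSO and save every fraction for a gel. Poor recovery there implicates the starting tubulin, solvent or handling. A final yield of 20 to 40% is good, and if yours stays low, accept around 0.3 to 0.5 dyes per dimer and use more labelled tubulin in your imaging mix.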